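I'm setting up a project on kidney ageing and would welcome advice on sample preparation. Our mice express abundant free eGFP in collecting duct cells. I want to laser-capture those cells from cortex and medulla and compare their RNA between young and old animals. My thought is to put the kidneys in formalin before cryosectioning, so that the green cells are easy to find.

Formalin will probably cost you RNA yield and integrity, and freezing kidneys untreated risks a weak signal. There is another option. Unfixed mouse brain treated with sucrose keeps bright eGFP microglia recognisable through dehydration, and its sections score above 8 for RNA integrity (RIN). Spend one mouse finding out whether kidney does as well.

Make everything RNase-free. Perfuse 20 ml of phosphate-buffered saline, then 20 ml of 20% sucrose in that buffer. Chill the kidneys overnight in buffered 30% sucrose, freeze in isopentane at −40 °C and store at −80 °C.

Cut at 8 µm. Take slides straight from −80 °C into 70% ethanol, then 95% and two changes of 100%, allowing a minute for each. Give them two five-minute xylene washes and at least an hour under vacuum. Then count identifiable cells at 20× in both regions and measure the sections' RIN.

Turn to light fixation only if the ducts cannot be seen. If they stand out and RIN is roughly 8 or more, drop formalin for both age groups.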